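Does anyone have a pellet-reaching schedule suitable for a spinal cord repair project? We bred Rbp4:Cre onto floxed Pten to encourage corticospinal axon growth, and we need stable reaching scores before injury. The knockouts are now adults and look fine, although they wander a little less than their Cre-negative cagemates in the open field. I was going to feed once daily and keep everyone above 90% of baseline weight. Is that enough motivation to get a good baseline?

Look at their livers before you ration anything. Rbp4:Cre recombines in liver as well as layer V, and Pten loss in hepatocytes can cause an enlarged, fatty liver. When this driver activates MEK1, another growth regulator, mice develop large livers and can become ill and die under the sort of restriction you describe. The cause of those deaths is unsettled, and I cannot say that your cross shares the risk. However, a weight cutoff may miss trouble when a heavy liver offsets lost body tissue.

Take a few knockouts and littermates at testing age, divide liver weight by body weight, and assay liver DNA for the recombined allele. If the livers are affected, or until you know, use this schedule for both genotypes.

1. Leave chow freely available and put sucrose pellets in the cages for a week or more.
2. Allow two days to get used to the chamber, followed by two days of shaping.
3. Withhold chow only for the 2-4 hours preceding a single daily 5-minute session. The short session keeps motivation high. Begin at two hours and go longer only if healthy animals reach too seldom.
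4. Assess body condition every day. Stop fasting and involve your vet at any sign of sickness, and necropsy any mouse that dies.
5. Include mice that make at least 20 reaches during shaping. Score successes over attempts, compare attempts and exclusions by genotype, and make sure controls get better.

Pilot this first, especially in females or over the weeks a repair project takes. Your learning curves also will not be directly comparable with those from chronically restricted lines.

As for the reduced wandering, it could be systemic, and Cre-negative cagemates cannot settle that. Rotarod testing and another driver covering layer V would help, but a cortical claim needs a deletion restricted to the brain.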